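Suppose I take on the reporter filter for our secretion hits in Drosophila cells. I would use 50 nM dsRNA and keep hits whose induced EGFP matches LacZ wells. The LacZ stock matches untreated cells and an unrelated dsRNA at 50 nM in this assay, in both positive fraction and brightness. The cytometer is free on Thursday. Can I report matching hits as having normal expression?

I would worry if the control might be pulling EGFP down by itself, as control dsRNAs can in fly cells. Hits resembling it would then have reduced expression as well. But this stock already agrees with untreated cells and an independent dsRNA, at my dose and in my assay, so there is no meaningful bias to correct. Matching LacZ here does mean matching normal expression. I'll book Thursday, divide each hit's signal by the LacZ mean on its plate and report those within our usual tolerance as unchanged.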